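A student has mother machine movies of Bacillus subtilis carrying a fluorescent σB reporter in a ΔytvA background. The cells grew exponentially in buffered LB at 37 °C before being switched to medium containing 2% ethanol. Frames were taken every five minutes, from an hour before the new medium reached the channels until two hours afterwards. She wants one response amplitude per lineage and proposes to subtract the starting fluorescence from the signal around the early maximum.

Reporter concentration F follows approximately dF/dt = p(t) − μF, where p is the production of mature reporter and μ is the dilution rate from growth. The right scoring time therefore depends on how p changes.

If production builds slowly and persists, F approaches a late plateau. That happens with mycophenolic acid, where reaching half-maximum takes about three hours and early scoring misses most of the response. Here the stressor is 2% ethanol, which activates σB promptly and transiently, so no long wait is needed.

After a brief burst, F climbs while p exceeds μF, peaks when they are equal, and then decays toward baseline. For lineages growing at similar rates, the peak's height above baseline reflects the size of that burst. The student's proposal follows directly.

She should find the peak of the population mean, average each lineage's three frames centred on it, and subtract that lineage's pre-ethanol mean. She should also make the routine check for dying cells and crowded channels. Her existing movies are suitable for this calculation.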